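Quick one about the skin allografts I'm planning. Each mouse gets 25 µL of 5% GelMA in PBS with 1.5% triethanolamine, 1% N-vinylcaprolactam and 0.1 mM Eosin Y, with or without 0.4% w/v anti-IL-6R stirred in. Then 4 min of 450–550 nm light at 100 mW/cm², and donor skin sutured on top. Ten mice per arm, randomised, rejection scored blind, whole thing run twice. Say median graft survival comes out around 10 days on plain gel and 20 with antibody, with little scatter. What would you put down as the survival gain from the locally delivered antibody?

I start with what differs between the arms. Both get the same gel, initiators, light and surgery, so any barrier effect or photochemical injury is already in the 10-day baseline, which is about what I'd expect for an untreated mismatched graft. The addition is 0.4% of 25 µL, or 100 µg of antibody.

Could that protein change the gel itself? It is 4 mg/mL against 50 mg/mL of GelMA, and it could scavenge some radicals or bind some eosin, shifting stiffness a little. But it amounts to roughly 27 µM IgG, against millimolar methacryloyl groups and about 70 mM vinylcaprolactam, so I'd expect the network to form much as usual. To explain the result, that small physical change would have to hold off allograft rejection for ten days. I don't find that credible, whereas IL-6 receptor blockade is a direct way to dampen inflammation and T cell priming.

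I also wonder whether curing oxidises or tethers some antibody. It may, but that would reduce the active dose, and it wouldn't create a survival benefit. The measured gain already includes any such loss.

So I'd put down about 10 days of additional median graft survival, from 10 to 20 days, a doubling relative to gel alone, attributable to the 100 µg of anti-IL-6R delivered in the gel. I'd describe it as delayed rejection, with the plain gel as the appropriate comparator.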